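Dear student,

Anyone staining retina would assume that a ganglion cell marker shows ganglion cells. Yet in human retinal organoids lacking the tumor suppressor RB1, dividing cone precursors carry such markers too. The neurons seem to multiply even while their share of the tissue falls.

A biochemist may likewise take the transcription factor c-Jun as proof of nuclear debris among purified mitochondria. In some human cells it also lives in mitochondria, so a clean preparation looks dirty. Each label earned its reputation in a few settings and was then trusted in another. That brings me to your plan.

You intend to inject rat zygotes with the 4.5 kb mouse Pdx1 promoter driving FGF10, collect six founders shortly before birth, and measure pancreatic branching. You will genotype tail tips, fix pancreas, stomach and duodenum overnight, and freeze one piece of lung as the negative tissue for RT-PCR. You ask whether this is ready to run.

Your negative tissue is negative only according to a published map, and maps omit whatever was too faint or brief to notice. The promoter is your ganglion marker, and lung, another foregut derivative, may be your cone precursor. You could underestimate the affected territory, or dismiss a real lung band as contamination, as the biochemist does.

Your case has an extra twist. An antibody only reports on cells, whereas FGF10 keeps progenitors going. Mouse lung expresses PDX1 weakly and briefly, and this cargo probably preserves the cells concerned. Expect malformed lungs in about half of mouse founders, sometimes in just one lobe. In rats this is only a suspicion, but test it before trusting that control.

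Stain normal rat lung buds for PDX1 at exposures that reveal weak signal. Keep every lobe from every founder, label each separately, and look for local expression by transgene-specific RT-PCR and in situ hybridization at several levels. Take your negatives from nontransgenic littermates.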